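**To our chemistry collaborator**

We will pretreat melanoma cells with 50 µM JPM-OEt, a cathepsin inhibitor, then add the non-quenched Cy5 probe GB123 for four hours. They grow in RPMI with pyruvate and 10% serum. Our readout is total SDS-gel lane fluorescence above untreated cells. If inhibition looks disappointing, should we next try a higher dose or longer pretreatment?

**Reply**

Your zero is a sample without any probe, so side effects of the molecule's bulk count as its intended action. Stem cell workers face this with delivery disks, which boost growth even when empty, for unknown reasons. Your dye and scaffold could likewise supply signal that no inhibitor removes, making good inhibition look poor.

Indeed, GB123 labels serum albumin without its warhead, and the signal survives SDS-PAGE, though we don't know why. Keep your dose and run the inactive amide GB125 beside GB123, both at 1 µM. Expect a strong 66 kDa band with each. Recalculate inhibition from individual 24–35 kDa bands absent with GB125. If albumin still interferes, try quenched GB119, which labels it weakly but may miss cathepsin B.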